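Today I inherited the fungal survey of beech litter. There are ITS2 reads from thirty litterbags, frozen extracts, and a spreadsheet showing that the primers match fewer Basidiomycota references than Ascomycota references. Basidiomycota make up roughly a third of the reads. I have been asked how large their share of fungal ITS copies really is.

My instinct says above a third, but coverage cannot give me the direction. If these Basidiomycota amplify better than the litter's average fungus, their reads are inflated. I'll run qPCR for both phyla and total fungi on the same extracts, then divide each read share by its qPCR share. Departures above or below one count if they exceed replicate scatter. I'll also see whether plain mismatch counts fit better than weighted scores, a possibility with only slim support from bacteria. Any serious disagreement gets a mock community, since qPCR has biases too.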